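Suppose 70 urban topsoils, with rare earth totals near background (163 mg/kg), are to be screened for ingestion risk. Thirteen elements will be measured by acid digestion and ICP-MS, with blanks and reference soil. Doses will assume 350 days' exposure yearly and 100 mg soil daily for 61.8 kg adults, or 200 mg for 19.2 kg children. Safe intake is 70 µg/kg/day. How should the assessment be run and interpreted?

It helps to see first how far wrong you would have to be for the verdict to flip. Daily dose is concentration times soil intake times 350/365, divided by body weight. At 163 mg/kg, that gives about 0.25 µg/kg/day for adults and 1.6 for children. Against 70 µg/kg/day, the hazard quotients are about 0.004 and 0.023, so a false reassurance would require underestimating the children's dose more than fortyfold.

Imagine that happened despite clean blanks and good reference recoveries. One step those controls cannot see is the use of fixed exposure values, since real children vary. But exposure frequency can rise by only 4%, and 200 mg daily is already a conservative intake. Even a 10 kg child swallowing 1 g daily of soil at twice background would receive about 31 µg/kg/day. At background, your standard child would need to eat roughly 8.6 g daily. That is sustained soil pica, a separate scenario from ordinary incidental ingestion.

The other blind spot is that your samples might differ from the reference soil, with resistant minerals escaping digestion or enrichment in the fine particles that stick to hands. Such effects, plus any omitted rare earths, might plausibly amount to twofold or so, whereas the concentration would have to reach about 7,000 mg/kg. Minerals that survive strong acid are also unlikely to dissolve in the gut, and assuming complete absorption errs towards caution.

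Run the assessment as planned. Sum the thirteen elements for each soil, convert units carefully, average the dose over the exposure period, and report adult and child hazard quotients for the mean and the highest sample. Expect all to be well below one, with children's about six times adults'. This indicates no appreciable risk from rare earths through incidental soil ingestion against the stated limit, and probabilistic modelling is not needed to support that conclusion.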